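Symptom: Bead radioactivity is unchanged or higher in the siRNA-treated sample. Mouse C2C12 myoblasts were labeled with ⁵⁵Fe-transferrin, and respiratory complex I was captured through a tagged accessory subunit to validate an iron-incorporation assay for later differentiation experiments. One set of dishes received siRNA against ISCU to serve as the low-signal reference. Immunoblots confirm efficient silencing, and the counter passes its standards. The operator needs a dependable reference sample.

Likely cause: Cells lacking a core Fe-S assembly factor respond as if iron were scarce and overload their mitochondria with it. That iron probably aggregates and is recovered with the beads, which can outweigh the loss of real clusters.

Check: Count lysate and beads from cells expressing an unrelated mitochondrial protein with the same tag, with and without ISCU siRNA. Increases in both point to overload. Do run this check, because the evidence is limited and other laboratories' results are mixed.

Remedy:

1. Make the reference by depleting the cluster-ligating subunits. Cover all clusters in the captured particle, since any left intact can still contribute counts.
2. Measure lysate ⁵⁵Fe per milligram of protein, and accept only comparisons in which it is similar.
3. Divide bead counts by input protein. Specific signal should decline toward the unrelated control.
4. Blot for bait and partners, because these depletions can disrupt assembly.

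Do not rely on subtracting an ISCU-depleted blank, which is an unvalidated correction. A positive-control pull-down from depleted cells may be contaminated as well.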